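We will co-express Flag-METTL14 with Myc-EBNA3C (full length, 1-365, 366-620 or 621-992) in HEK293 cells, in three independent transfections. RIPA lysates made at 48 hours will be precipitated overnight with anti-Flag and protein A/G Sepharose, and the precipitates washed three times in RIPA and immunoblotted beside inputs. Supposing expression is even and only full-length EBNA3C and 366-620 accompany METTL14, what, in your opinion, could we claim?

The first consideration is whether EBNA3C could reach the precipitate by sticking to antibody or Sepharose. If each wash leaves roughly 5% of the liquid behind, three washes reduce unbound protein about ten-thousandfold, well below the roughly 1% recovery of a typical clear co-precipitation. Adsorbed protein clears more slowly, but RIPA suppresses weak sticking, and two equally expressed fragments with the same Myc tag stay out of the precipitate. That argues against general carryover or binding through the tag. An artefact would require detergent-resistant sticking peculiar to residues 366-620, which is possible but less likely than association with METTL14. An empty Flag vector lane for the two positive constructs would check it.

Antibody chains at about 25 and 50 kDa could also confuse the blot. The fragments contain 365, 255 and 372 residues, giving rough masses of 40, 28 and 41 kDa before tags and any anomalous migration. However, antibody bands would appear in every precipitate, so they would not imitate a construct-specific band, and the adjacent inputs will show whether any fragment is obscured.

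Finally, overexpression and an overnight incubation allow ample material and time for complexes to form, including ones bridged by RNA or endogenous proteins such as METTL3. This limits the wording of the claim, but it does not undermine the mapping, since all fragments have the same opportunity.

The supportable claim is that EBNA3C associates with METTL14 when co-expressed in HEK293 cells, and that residues 366-620 are sufficient for this association, while the flanking fragments show none detectable under these conditions. Showing that the region is necessary would take an internal deletion, and showing direct binding would take purified proteins.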